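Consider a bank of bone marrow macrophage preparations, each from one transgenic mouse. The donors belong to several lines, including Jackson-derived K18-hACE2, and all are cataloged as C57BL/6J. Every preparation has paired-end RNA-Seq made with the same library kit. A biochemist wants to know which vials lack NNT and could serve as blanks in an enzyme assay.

Begin with inheritance. C57BL/6J contributes deleted Nnt, whereas most other strains, including the SJL/J ancestors of K18-hACE2, contribute intact copies. A heterozygote passes its intact copy to half its offspring on average, so carriers can survive backcrossing. Catalog entries therefore cannot replace individual genotypes, whoever supplied the mice.

Both alleles produce RNA containing exon 2, which makes gene totals ambiguous. Only the intact allele supplies exon 9. Take both exons from a full-length transcript, confirming that the second lies within the deletion. Let A and B count raw pairs in which either mate exactly matches 31 bases of exon 2 and exon 9, respectively.

Clear support for both establishes a carrier. Let r be B/A among carriers. Another carrier should yield about A × r, or roughly half that if heterozygous, giving the cautious expectation E = A × r / 2.

Under Poisson sampling, the chance of seeing nothing is exp(−E), below one percent at five. Thus B = 0 supports homozygous deletion only when E comfortably exceeds five. Choose those vials as blanks, and resolve borderline cases and zygosity by PCR.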